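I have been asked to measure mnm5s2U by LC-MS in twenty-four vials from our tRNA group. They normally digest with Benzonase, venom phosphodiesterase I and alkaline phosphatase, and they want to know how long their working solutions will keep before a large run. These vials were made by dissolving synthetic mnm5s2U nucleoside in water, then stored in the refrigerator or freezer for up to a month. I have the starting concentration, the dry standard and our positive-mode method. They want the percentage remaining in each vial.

I should calibrate the free nucleoside in the ordinary way and report what remains.

I would need more than that if the analyte had been cut out of RNA. The group's three enzymes can leave some mnm5s2U in a resistant dinucleotide, at m/z 610.121, and extensive digestion can release some as an unidentified product 154 Da heavier than the nucleoside, near m/z 458.1. The evidence for that product is only qualitative, but in a digest I would search for all three forms. Neither a tiny dinucleotide peak nor good spike recovery would rule out an undercount.

These vials, though, began as synthetic nucleoside in water. Nothing was cleaved from RNA, so the standard and the analyte are the same chemical form. My steps are these:

1. I will prepare fresh calibrants in water from the dry standard, covering the starting concentration and well below it. Stored calibrants could decay along with the samples and hide a loss.
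2. I will bring all vials to the same temperature, mix them and dilute them equally into the linear range.
3. I will inject them in random order, with water blanks to reveal carryover and a fresh check standard at intervals to reveal drift.
4. I will integrate m/z 304.096, confirming its retention time and fragments against the standard.
5. I will calculate concentration as (area − intercept)/slope and multiply by the dilution factor.
6. I will report 100 × measured concentration/starting concentration for each storage condition, with the spread among any replicates.

Any nucleoside that has turned into something else during storage is exactly the loss they want measured. The free peak answers their question, and I can report it as a quantitative result.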